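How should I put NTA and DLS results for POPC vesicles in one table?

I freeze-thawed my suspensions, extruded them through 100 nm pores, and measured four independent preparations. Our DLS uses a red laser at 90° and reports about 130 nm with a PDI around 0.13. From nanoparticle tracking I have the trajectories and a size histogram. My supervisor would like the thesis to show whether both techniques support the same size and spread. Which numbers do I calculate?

Calculate the mean and relative variance of the number-weighted NTA distribution, and resist converting it to intensity weighting.

First, find out how your histogram was made. If each trajectory was simply assigned a diameter, its variance is probably inflated, particularly for vesicles this small. Rebuild it by iterative maximum likelihood. Start flat, and keep updating until the chi-squared between measured and predicted mean squared displacement histograms moves by less than 1%. Imposing a lognormal tends to remove a fifth to a third of the relative variance, so that fit needs a comparable likelihood to be acceptable.

Next, normalise the count at each diameter dᵢ as pᵢ = Nᵢ/ΣNᵢ. Put m = Σpᵢdᵢ beside the DLS cumulant diameter, and put RV = Σpᵢ(dᵢ − m)²/m² beside the PDI. Show all four preparations, head the columns "number-weighted" and "intensity-weighted", and discuss uniformity using both width measures.

Your supervisor may ask why the weightings differ. The textbook correction for hollow spheres is d⁴[sin(qd/2)/(qd/2)]², where q is the scattering vector. It seems to act as a window that suppresses both ends of the distribution, and it cannot recover vesicles the camera missed. The means generally agree no better afterwards, while RV tends to end up some 40% short of the PDI. With your PDI, that could take you below the customary 0.1 cutoff and invite an unsupported claim of monodispersity.

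When you read the finished table, an NTA mean from roughly 105 to 130 nm would be ordinary. So would an RV within about 0.05 above or below the PDI, occasionally 0.08. If you are well outside those ranges, run monodisperse beads on both machines and look for aggregated material. These are empirical guides with a narrow instrumental basis, so describe a match as consistency, without claiming to have established the true width.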